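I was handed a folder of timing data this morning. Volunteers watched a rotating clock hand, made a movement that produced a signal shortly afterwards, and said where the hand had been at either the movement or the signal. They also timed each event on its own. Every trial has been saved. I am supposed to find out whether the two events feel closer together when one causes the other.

Subtracting baseline means won't settle this. If someone occasionally reports the wrong event, both means move inward by roughly the error rate times the delay, with perception unchanged. So I need the individual trials. I'll fix each person's two normal densities from their baselines, placing the signal's at the delay, and fit (1 − p) × requested-event density + p × other-event density, sharing p across judgments. Then I'll compare AIC, person by person, against p = 0 and against causal-inference models, which pull the events together when they seem related. Until then, I can only say that reports shifted.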